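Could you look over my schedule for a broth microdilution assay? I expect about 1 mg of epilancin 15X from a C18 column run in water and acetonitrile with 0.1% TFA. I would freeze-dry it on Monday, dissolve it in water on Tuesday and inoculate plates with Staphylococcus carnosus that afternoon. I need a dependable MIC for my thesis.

Tuesday's assay would make your peptide look much too weak, probably because trifluoroacetate survives ordinary freeze-drying. Convert it to the chloride salt first.

Take up the dried milligram in about 3 mL of 2 mM HCl, freeze it in liquid nitrogen and lyophilize it overnight. Do this at least three times in all. Dissolve the final solid in sterile water and only then measure its concentration, since the salt mass changes and some peptide is lost. Allow four to five days for this, and move your plates to the following week.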